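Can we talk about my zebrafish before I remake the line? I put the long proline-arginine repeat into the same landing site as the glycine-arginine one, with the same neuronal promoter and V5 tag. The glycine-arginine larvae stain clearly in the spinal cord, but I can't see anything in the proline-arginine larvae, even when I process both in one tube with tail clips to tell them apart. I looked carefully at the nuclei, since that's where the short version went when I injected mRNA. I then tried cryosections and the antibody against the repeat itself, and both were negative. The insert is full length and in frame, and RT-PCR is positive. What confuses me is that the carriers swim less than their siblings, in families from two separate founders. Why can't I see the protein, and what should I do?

Don't remake it yet. My best bet is that the protein is there: long proline-arginine can be unstainable even when identically tagged glycine-arginine stains, and needn't be nuclear like the short version. Both antibodies need enough accessible epitope, so they can fail together. This applies in mice but is uncertain in fish. The swimming defect supports expression without proving it.

- First test sonicated 2% SDS extracts of pooled heads by sandwich immunoassay or dot blot, since the protein may run poorly on gels. Include non-carriers and glycine-arginine larvae. A signal specific to your carriers means expressed, localisation unknown, so keep phenotyping.
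- If that's negative, check assay sensitivity and compare transcripts between lines by qPCR outside the repeat. Long arginine-rich repeats may stall translation, or expressing neurons may have died. Stain at one to two days with tyramide amplification, and check for cell death with acridine orange.
- No staining fix is established, but you could try pH 6 citrate on cryosections at 95°C for 15 minutes, DNase/RNase pretreatment or methanol fixation, with non-carriers and mRNA-injected embryos as controls.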